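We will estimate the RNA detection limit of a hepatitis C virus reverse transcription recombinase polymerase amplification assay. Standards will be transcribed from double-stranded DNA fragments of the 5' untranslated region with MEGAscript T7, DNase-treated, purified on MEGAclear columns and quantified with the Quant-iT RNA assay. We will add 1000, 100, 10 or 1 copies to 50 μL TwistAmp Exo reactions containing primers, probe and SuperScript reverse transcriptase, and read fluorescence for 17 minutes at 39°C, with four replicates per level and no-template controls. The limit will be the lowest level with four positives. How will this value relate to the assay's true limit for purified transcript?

Since RPA amplifies DNA directly, surviving template is the first thing to size up. T7 transcription typically makes hundreds of RNA copies per template, and even a mediocre digestion removing 99% would leave roughly one amplifiable DNA molecule per 10,000 transcripts or more. That is at most about 0.1 DNA copies in your 1000-copy reaction and 0.001 at 10 copies. To produce four positives at 10 or 100 copies, DNA would have to make up at least a few percent of the standard, which is implausible after normal transcription and digestion. A reaction without reverse transcriptase at 1000 copies would confirm this.

The dilution tubes could push the result the other way, because very dilute RNA is easily lost to plastic or trace RNase. Quant-iT also counts truncated transcripts that cannot amplify. Losses of roughly twofold could tip a borderline level, but a consistent tenfold shift is unlikely with intact transcript freshly diluted in low-binding tubes, with carrier added after quantification.

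The spacing of the levels matters more. At a nominal single copy, only about 63% of reactions receive a molecule, so even a perfect assay gives four positives just 16% of the time. Conversely, a level detected 80% of the time passes about 41% of the time.

Your value should therefore be a fair, coarse estimate of the true limit for purified transcript, good to about one tenfold step and usually rounded upward, without meaningful flattery from DNA. For a 95% detection limit, run about twenty replicates at closer levels around the transition.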